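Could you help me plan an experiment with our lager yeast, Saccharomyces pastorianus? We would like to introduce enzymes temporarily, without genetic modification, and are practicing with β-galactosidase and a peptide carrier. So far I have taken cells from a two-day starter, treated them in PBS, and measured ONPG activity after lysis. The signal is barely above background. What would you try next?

Your signal comes from internalized enzyme plus surface residue, and uptake depends strongly on buffer and culture age. Wall removal looks attractive, but with Xfect peptide, baker's yeast and Candida utilis take up this enzyme similarly either way. Use Xfect and keep your cells intact. Regrow them in YPD, harvest below an OD600 of 1, and deliver in salt-free 10 mM MES, pH 6.0. These are only starting conditions for lager yeast, so compare MES with PBS at early and mid-log phase, trypsinizing before lysis and including peptide-free controls.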